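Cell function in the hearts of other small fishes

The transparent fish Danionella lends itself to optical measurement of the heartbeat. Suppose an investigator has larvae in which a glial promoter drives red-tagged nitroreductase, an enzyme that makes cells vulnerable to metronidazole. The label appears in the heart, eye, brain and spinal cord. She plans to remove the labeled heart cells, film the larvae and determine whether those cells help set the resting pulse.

Simply soaking the larvae leaves the promoter to decide which cells die, and this promoter includes neural tissue that could itself affect the pulse. In larval zebrafish with gfap-driven nitroreductase, caudal vein injection destroys the cardiac cells while retinal signal persists. Evidence for that sparing consists of sparse fluorescence readings from possibly preselected animals. Whether it carries over to Danionella is unsettled, so the work begins with a comparison of routes.

Divide siblings among caudal vein injection of 10 mM metronidazole shielded from light, vehicle injection and a few bath concentrations. Score the heart, retina, brain and spinal cord blind. Include every animal, since discarding damaged ones makes any route look selective. Compare neural damage at equal cardiac loss and adopt the simplest route that spares the nervous system, turning to the laser if neither does.

The investigator should budget for injection with individual screening, retaining larvae whose cardiac label fades while their neural label holds. She should then confirm any pulse change by laser-ablating the same cells in untreated siblings, with unlabeled cardiac sites as control targets.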